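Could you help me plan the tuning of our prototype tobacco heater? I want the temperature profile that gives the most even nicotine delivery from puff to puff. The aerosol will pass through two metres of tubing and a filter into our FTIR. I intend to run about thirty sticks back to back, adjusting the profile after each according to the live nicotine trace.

You could end up tuning against your sampling line. IQOS nicotine starts out synchronised with the volatile gases but slips later stick by stick. My own view is that it deposits and evaporates again, and your prototype may behave similarly.

First hold one profile fixed for ten or more sticks from a clean line, logging nicotine's lag and yield, including the tail. Clean, change the filter and see whether another stick recovers. If nothing drifts, tune as planned. Otherwise, try three or four sticks per profile, cleaning and changing filters between profiles. Keep the earliest sticks, and verify yields on pads before choosing a profile.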